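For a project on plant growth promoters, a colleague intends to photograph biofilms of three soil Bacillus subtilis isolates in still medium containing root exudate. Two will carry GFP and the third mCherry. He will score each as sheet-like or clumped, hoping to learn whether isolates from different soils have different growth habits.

The natural first move is to score the fluorescent images directly, but that would credit any labeling effect to the isolate. Streptococcus mutans in static sucrose culture can form a sheet with a GFP construct and clumps with an mCherry construct. That makes Bacillus worth checking, without showing that it behaves alike. He should image replicate cultures of all three strains, still fluorescent, beside their unlabeled parents using brightfield. If one differs, the opposite reporter is the first replacement to test. Only strains that resemble their parents should be scored.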